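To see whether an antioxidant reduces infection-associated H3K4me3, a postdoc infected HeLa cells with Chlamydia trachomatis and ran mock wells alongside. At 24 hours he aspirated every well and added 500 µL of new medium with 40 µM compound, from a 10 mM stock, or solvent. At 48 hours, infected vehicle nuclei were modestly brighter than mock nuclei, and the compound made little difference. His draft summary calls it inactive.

That verdict is premature. New medium at 24 hours itself partly suppresses late hypermethylation, so the compound had less signal to reduce. His solvent control is fair, but because every well was fed, nothing on the plate reveals the loss.

He should repeat with untouched, fresh-medium-only, solvent, and compound wells, each infected and mock, in triplicate. To dose without feeding, he should remove about 100 µL from a well, mix in 2.0 µL of stock or solvent, put it back, and rock the plate.

After masking inclusions, he should report nuclear intensities and the percentage exceeding twice the matching mock mean. Untouched infected wells must show hypermethylation first. Comparing them with fed wells measures the suppression, while comparing them with solvent wells checks that the new dosing preserves the phenotype, which is expected but not established. He can then judge compound against solvent, using inclusion fluorescence to check whether any decrease accompanies slower bacterial growth. The antioxidant may still prove inactive, but it should be tested against the full phenotype.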